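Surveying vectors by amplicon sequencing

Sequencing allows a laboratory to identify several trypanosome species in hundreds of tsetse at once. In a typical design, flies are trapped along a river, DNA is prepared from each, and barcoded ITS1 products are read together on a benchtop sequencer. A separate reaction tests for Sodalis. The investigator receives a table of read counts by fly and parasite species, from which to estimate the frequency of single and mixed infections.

Reads arise from any amplifiable template, including parasites digested with a blood meal. Such DNA reportedly persists for up to eight days in abdomens but only 24 hours in heads, so whole-fly libraries exaggerate infection. Prepare DNA from the head and proboscis alone. This single extract reveals Sodalis, T. vivax, T. congolense and, much more frequently than dissection would predict, T. brucei. It misses midgut-only infections and cannot establish transmissibility. The timings are provisional, and sensitive sequencing may detect residue for longer, so compare some heads with their abdomens.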